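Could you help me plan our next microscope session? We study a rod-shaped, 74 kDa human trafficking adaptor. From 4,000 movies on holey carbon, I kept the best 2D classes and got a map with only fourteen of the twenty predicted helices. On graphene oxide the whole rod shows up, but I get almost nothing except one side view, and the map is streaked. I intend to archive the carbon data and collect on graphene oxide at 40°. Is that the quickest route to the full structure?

Hold on to those carbon movies. Your short map describes their commonest particles, and by choosing the best-looking classes you may have thrown out a minority of whole rods in just the orientations you need. Looking for them costs only computing time, whereas tilting sacrifices signal that a 74 kDa particle can hardly spare. Here is my plan.

1. Process the graphene oxide set alone, and compare similar views across the grids to learn what marks a whole rod.
2. Reload every carbon-grid particle, rejects included, and take out the large classes of short rods, however beautiful they are.
3. Run 2D classification on what is left, asking for more classes. Vary the number and repeat until no further complete views turn up. Spend most of your effort here.
4. Save even tiny classes if they show secondary structure and the vulnerable end. Don't leave this decision to 3D classification, which can mix short and whole molecules.
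5. Compare orientation distributions. If the rescued rods fill the gaps, merge them with the intact graphene oxide particles, remove duplicates and refine.
6. If useful views are present but scarce, collect more untilted, unsupported data. The micrographs required equal the particles needed divided by your intact yield per micrograph. Choose the thinnest ice that holds particles. Holey gold offers more consistent usable area, though you should not expect a higher intact fraction.
7. Check angular coverage, directional resolution and the helix count against your predicted twenty. Select more strictly if the end fades after merging.

This approach rests on experience with one protein, so measure your own intact fraction. If whole rods are absent or only repeat your side view, collect a small set at 30–35°. Tilting can work at this size, but outcomes vary, so look for detailed new views and a better map before committing the session.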